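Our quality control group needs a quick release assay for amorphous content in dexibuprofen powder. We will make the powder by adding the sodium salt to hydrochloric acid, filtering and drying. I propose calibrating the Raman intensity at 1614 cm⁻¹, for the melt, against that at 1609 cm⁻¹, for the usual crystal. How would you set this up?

That ratio can report crystals as amorphous, because dried precipitate from this route contains another crystal form with a band at 1614 cm⁻¹. Whether it develops in the liquid or during workup, it would reach your assay. Compare complete spectra, including 2850–3100 cm⁻¹, with salt, crystal and melt references, using early slurry, late slurry and finished powder. Check each independently by powder diffraction, and add any new form to your references. Base release on a whole-spectrum calibration validated against diffraction, and drop the two-position ratio.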